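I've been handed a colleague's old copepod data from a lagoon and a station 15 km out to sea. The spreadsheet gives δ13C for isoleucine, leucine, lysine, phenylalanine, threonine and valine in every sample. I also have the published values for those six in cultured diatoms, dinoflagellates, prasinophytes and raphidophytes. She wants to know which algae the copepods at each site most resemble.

I should go ahead with an ordinary linear discriminant analysis on the shared amino acids. Inherited data cause trouble when matching columns shrinks the panel, because the published separation belongs to the amino acids that produced it. Losing isoleucine would be the worry, as diatoms and prasinophytes then overlap, whereas the groups tolerate losing lysine. Her spreadsheet has all six for every sample, so my panel is the published one. I have no reason to pool sources or request more measurements.

I'll subtract each sample's six-value mean from its values, for cultures and copepods alike. The results sum to zero, so I can leave one centred column out of the fit at no cost. Then I'll train on the cultures, read the routine leave-one-out confusion matrix, classify the copepods and tabulate the labels by site.

As always, I'll look for animals lying far from every cluster, since the library has no cyanobacteria and everything gets a label regardless. My summary will describe resemblance, without converting labels into diet shares.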